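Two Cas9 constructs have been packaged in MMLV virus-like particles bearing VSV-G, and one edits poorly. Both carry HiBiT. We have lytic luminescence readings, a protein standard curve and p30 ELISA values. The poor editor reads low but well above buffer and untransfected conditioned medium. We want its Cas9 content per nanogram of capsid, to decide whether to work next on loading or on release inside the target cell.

Measure matched untagged particles and subtract their contribution before calculating Cas9 content. The reason follows from where the light comes from.

After buffer subtraction, a tagged sample's reading T contains tag signal S plus background from the particles themselves. In the linear range, with particle input Pt and background b per unit input,

T = S + b × Pt.

Buffer and untransfected medium contain none of these particles, so they cannot reveal b. Dividing by capsid gives S/Pt + b, which stays positive even when no Cas9 is loaded. You could therefore spend months improving the release of absent cargo.

Untagged particles supply the missing term. Their reading is U = b × Pu, so

S = T − U × (Pt/Pu).

To apply this, make about three independent preparations with untagged Cas9 alongside the tagged ones, concentrate them identically, and measure p30 in each. Read both types neat, at 1:10 and at 1:100 on one plate with buffer and standards. Subtract buffer and calculate S from readings in the linear range.

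Because b varies between preparations, require S to exceed three standard deviations of the untagged preparations at that input. Only then convert it with the standard curve and divide by capsid. Otherwise, report Cas9 as undetected above particle background and investigate loading first.

Both terms shrink on dilution and can replicate tightly, so neither behavior proves specificity. Confirm a weak positive by Cas9 immunoblot, and establish packaging by protease protection or fractionation with untagged controls.

When T is a hundred times the matched background, the correction is only about 1%. Abundant tagged VSV-G therefore suits batch standardization: dose volume equals reference volume times reference signal divided by batch signal. That matches envelope, however, and cannot answer your cargo question. The cause of b is unproven, so measure it for each particle system and assay format.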